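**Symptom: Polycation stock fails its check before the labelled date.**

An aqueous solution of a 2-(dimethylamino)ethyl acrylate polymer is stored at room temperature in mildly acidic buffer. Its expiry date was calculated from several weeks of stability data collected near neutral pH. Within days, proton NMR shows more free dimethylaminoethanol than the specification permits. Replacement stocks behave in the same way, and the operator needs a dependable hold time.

**Likely cause:** The calculation gave acid too much credit. Assuming a tenfold slowdown per pH unit between 7.4 and 5 can understate early hydrolysis roughly fortyfold. Averaging over weeks adds further error by hiding the fast first phase.

**Remedy:**

1. Verify the pH with polymer present, since the polymer can overwhelm a weak buffer.
2. Convert the allowed fractional loss L to B = −ln(1 − L), and deduct hydrolysis already present.
3. Relabel provisionally with B/k1. For dilute solutions at pH 5 and 22 °C, start with k1 = 0.016 per day. Allowances of a few percent will last days.
4. Measure the released fraction x in the stored formulation at time zero, several times on the first day, and daily for a week or more.
5. Fit two lines to −ln(1 − x) against time, obtaining rates k1 and k2 and breakpoint t1. Take upper confidence bounds on the rates.
6. Keep B/k1 if B ≤ k1·t1. Otherwise, use t1 + (B − k1·t1)/k2.

**Verification:** Age a separate batch to the new date. Remeasure for different temperatures, charged comonomers or complexed polymer.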